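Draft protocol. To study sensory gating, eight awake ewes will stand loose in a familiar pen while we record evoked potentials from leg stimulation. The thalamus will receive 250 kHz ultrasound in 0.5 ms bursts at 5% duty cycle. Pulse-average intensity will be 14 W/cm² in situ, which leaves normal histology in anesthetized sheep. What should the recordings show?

Comments. The dose is justified by its harmlessness in animals that cannot respond. Such evidence leaves open whether a conscious subject will sit through it, and a restless subject contaminates the measurement. Here, expect most ewes to shake their heads or move suddenly, for reasons still unknown. The resulting artifacts could pass for altered gating. Intact tissue does not establish awake tolerance, so amend the protocol as follows.

1. Before recording, sonicate each ewe for about ten seconds.
2. If she reacts, reduce the intensity and repeat until she is undisturbed. Expect roughly 5 W/cm², a third of the draft value.
3. Use her final intensity for her off-target control too.
4. Confirm an effect at that dose. Motor suppression remains detectable there, but your evoked potentials need their own check.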